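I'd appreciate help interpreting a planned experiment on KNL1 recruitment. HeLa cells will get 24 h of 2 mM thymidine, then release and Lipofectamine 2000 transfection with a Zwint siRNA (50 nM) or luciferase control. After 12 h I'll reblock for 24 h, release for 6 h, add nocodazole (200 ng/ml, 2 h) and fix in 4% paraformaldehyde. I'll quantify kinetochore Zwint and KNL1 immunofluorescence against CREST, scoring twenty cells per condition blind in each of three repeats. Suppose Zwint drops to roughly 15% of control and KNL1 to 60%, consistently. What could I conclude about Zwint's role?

A transfected cell has about 44 hours to lose Zwint, passing through one division before the second block. It then finishes replication and begins reaching mitosis around the time of fixation. Mitotic cells may be sparse, but those caught have spent at most about two hours in nocodazole. Both groups therefore present recently assembled, unattached kinetochores, so differences in attachment or prolonged arrest are unlikely to explain a 40% loss of KNL1.

During those two days, the siRNA could also repress unintended transcripts, a fair concern with one sequence at 50 nM. To explain the result, however, it would have to hit KNL1 or one of its assembly factors hard enough to remove much of the kinetochore pool. That is possible, but less likely than a consequence of losing 85% of a protein that directly binds KNL1's C-terminal region. Rescue with siRNA-resistant Zwint would confirm the attribution.

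The result would support the conclusion that Zwint is needed for full KNL1 accumulation at unattached kinetochores. The remaining 60% could reflect direct anchoring by the Mis12 complex or support from residual Zwint, so an absolute requirement is not established. The measurement also leaves open whether Zwint aids recruitment, retention or stability of KNL1.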